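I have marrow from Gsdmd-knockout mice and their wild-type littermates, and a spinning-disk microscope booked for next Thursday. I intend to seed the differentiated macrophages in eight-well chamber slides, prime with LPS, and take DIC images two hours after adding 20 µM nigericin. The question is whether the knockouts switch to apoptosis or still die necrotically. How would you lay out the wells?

Give each genotype four wells: 5 mM ATP, ATP with the NLRP3 inhibitor MCC950, 20 µM nigericin, and LPS alone. Plan to score the ATP wells. After nigericin, knockouts can balloon like their littermates' cells despite cleaving caspases 3 and 8, whereas ATP breaks them into apoptotic bodies. Other groups' experience is mixed, which is why both triggers belong on your slide.

Start 100 ng/mL LPS three hours before stimulation. An hour into priming, add a caspase-3/7 reporter and 0.1 µg/mL propidium iodide (PI). Image for several hours from the moment of stimulation, since apoptotic cells swell eventually too.

Pyroptotic cells also become reporter-positive, so look to timing for support. Expect simultaneous signals in wild-type wells and roughly an hour's reporter lead in ATP-treated knockouts.

Should nigericin make your knockouts shrink and fluoresce well before PI enters, keep it. Should reporter-positive knockouts balloon with nigericin but shrink with ATP, confirm that MCC950 prevents lasting fragmentation, then score the ATP wells and state your conclusion for that trigger.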